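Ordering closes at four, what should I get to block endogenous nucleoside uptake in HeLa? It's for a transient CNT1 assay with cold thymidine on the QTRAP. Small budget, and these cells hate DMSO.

Order dilazep dihydrochloride. It dissolves in water, so you need no DMSO, and at high enough concentrations it blocks both ENT1 and ENT2, the endogenous routes in HeLa, while largely sparing CNT1. Start at 100 µM, because ENT2 is much less sensitive than ENT1. A 10 mg vial makes nearly 150 mL at that strength, enough for several 96-well plates. Make a 10 mM stock in water and freeze it in aliquots.

If dilazep is out of stock or too expensive, get dipyridamole, which is cheap and covers both transporters at 10 to 20 µM. A 20 mM DMSO stock gives only 0.05 to 0.1% solvent for a few minutes, which even fussy cells usually tolerate, or you can make a 5 mM stock in ethanol. Protect it from light and match the vehicle. I'd skip NBMPR for today, since the usual nanomolar doses leave ENT2 working.

Preincubate for 10 to 15 minutes and keep the blocker in the uptake solution. Put it in the ice-cold washes too, so thymidine can't escape, and use dipyridamole there if the volumes get expensive. Start with 5 to 10 µM thymidine for 1 to 2 minutes, as longer incubations lose more of the parent you're measuring to phosphorylation.

On the first plate, try 0, 10, 30 and 100 µM dilazep on both empty-vector and CNT1 cells, and keep the lowest concentration that gives a good CNT1 to empty-vector ratio without reducing the CNT1 signal. Fuller blockade can raise the control signal with unlabelled uridine, possibly by trapping the cells' own supply. That may not apply to thymidine in HeLa, but include wells without thymidine at each dose, and favour a lower dose or none if the controls climb. Also include a sodium-free condition, which should bring CNT1 uptake down to the empty-vector level. If you have no NMDG or choline chloride to replace the NaCl, add one to today's order.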